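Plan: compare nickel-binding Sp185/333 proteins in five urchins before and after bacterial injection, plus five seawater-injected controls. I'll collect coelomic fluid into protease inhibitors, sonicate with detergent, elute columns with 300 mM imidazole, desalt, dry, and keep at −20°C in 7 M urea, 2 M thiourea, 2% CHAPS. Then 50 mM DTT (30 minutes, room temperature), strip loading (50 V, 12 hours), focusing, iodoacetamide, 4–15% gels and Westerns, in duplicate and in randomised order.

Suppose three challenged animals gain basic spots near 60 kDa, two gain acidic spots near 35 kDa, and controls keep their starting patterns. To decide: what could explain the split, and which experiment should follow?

I'd first weigh whether handling could create those spots. Urea slowly forms cyanate, which carbamylates proteins and shifts them towards the acidic end. That is very slow at −20°C and modest over 12 hours at room temperature. Each addition is also only 43 Da, so it produces short horizontal trains, whereas your groups differ by about 25 kDa and probably several pH units. Proteolysis could make a jump that large, but you collect into inhibitors, and it would have to spare all five baseline samples from the challenged animals and every control.

DTT also migrates out of the basic end during focusing, which can let disulfides re-form, and 60 kDa is roughly the size of a 35 kDa dimer. However, Sp185/333 proteins typically lack cysteines, so there is little to reoxidise. Column saturation could favour the most histidine-rich variants, but nickel resin holds roughly tens of milligrams per millilitre, against probably micrograms of target in a small fluid draw. Neither is likely to explain your split.

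The likeliest explanation is that individual urchins really respond differently. They are outbred, carry different sets of Sp185/333 genes and have different exposure histories. RNA editing, truncation, glycosylation and stable multimer formation add further variety. The basic 60 kDa spots could be histidine-rich forms or multimers, and the acidic 35 kDa spots shorter or modified variants that still bind nickel. A three-to-two split doesn't establish two response classes, though.

Next, I'd let the same animals return towards baseline, then rechallenge them with the same bacterium and a different microbe in crossover order, keeping the seawater controls. Identify the spots by mass spectrometry against each animal's own gene and transcript sequences. If each urchin repeats its pattern with either microbe, that favours an individual repertoire. If its pattern follows the microbe, that favours a response tailored to the challenge.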